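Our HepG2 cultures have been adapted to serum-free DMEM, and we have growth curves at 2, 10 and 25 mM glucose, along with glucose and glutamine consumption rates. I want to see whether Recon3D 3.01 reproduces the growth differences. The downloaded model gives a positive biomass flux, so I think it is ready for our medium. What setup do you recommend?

First add a cytosolic reaction, stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, together with Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. The download has no synthesis route to these three generic acyl forms, although membrane phospholipids require them. Your positive flux conceals this because a default triglyceride sink can feed them in. Restrict the unpatched model to DMEM with sinks closed and all three conditions will give zero growth.

After patching, shut sinks and demands, admit only DMEM components and oxygen, and retain default secretion. Probe the four donors with temporary demands, because a single failure disables the pool. Pick an octadecadienoyl isomer the network can make, remembering that HepG2 cannot produce linoleate. Check for phospholipid and biomass production, and make sure that neither ATP nor carbon arises when nothing enters.

Then compare conditions using your consumption rates, since concentration-based bounds can overstate the benefit of glucose. The even donor mix is only a starting guess, so substitute a measured, CoA-balanced composition if you can. Matching your curves will not validate the lipid fluxes.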